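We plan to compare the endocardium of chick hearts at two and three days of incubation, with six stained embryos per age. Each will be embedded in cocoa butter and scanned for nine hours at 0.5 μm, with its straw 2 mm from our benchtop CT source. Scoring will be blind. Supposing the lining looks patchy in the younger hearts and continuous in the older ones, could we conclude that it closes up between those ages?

Consider what the instrument does to the specimen during such a long, close exposure. When a measurement warms its subject, delicate parts may shift or sag while sturdier ones hold. Identical treatment can then turn a difference in fragility into an apparent difference in anatomy, and blind scoring won't reveal it.

In scans like yours, single-cell layers can lose signal and thin membranes can collapse, probably because of radiant heat. If the younger lining is more vulnerable, you could report developmental closure in a sheet that was continuous all along. Drift correction would not restore it.

Shield every straw with a few snug layers of reflective Mylar, which turns back radiant heat while absorbing few X-rays. Secure it outside the imaged region and, with only 2 mm to spare, test a full rotation. Let the mount equilibrate, then look for movement between projections taken minutes apart at one angle. The evidence for wrapping is only qualitative, so scan a spare young embryo wrapped and then bare, in that order because damage may persist.

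The cocoa butter should give an even background despite its crystals, so begin with intensity-based segmentation. Accept gaps as real only if they appear in shielded scans and in histological sections.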